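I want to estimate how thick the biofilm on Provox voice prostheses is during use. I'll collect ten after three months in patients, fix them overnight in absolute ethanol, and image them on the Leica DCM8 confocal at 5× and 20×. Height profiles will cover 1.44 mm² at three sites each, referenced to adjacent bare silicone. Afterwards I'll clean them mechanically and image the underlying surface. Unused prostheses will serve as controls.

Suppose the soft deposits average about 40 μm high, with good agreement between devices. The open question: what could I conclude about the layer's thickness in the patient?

Let's draw what the microscope measures: the height of a reflecting surface above nearby silicone, after a night in absolute ethanol. In the patient, that layer is mostly water, held in a swollen matrix around yeast and bacteria. Ethanol removes the water, extracts lipids and collapses the matrix, and drying for imaging compounds this.

Could the loss be small enough to ignore? We'd need the layer to keep nearly all its volume, which is unlikely for a soft deposit. Because it is attached underneath, it shrinks mainly in height. If it were roughly 80 to 90% water, full collapse could reduce thickness five- to tenfold, although cells and hyphae may prop it up. Similar shrinkage across devices would still give good agreement, and unused prostheses have no hydrated layer to reveal it.

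We should also ask whether we'd see height with no overlying biofilm. Candida grows into silicone and can raise its surface, while dried mucus also adds height. Imaging the same sites after cleaning will reveal raised silicone, so that is largely covered, but it cannot recover lost water.

We can therefore conclude that the dehydrated deposit averages about 40 μm. The layer in the patient was probably substantially thicker, plausibly severalfold, and we have no reliable conversion factor. To estimate it, we should image fresh prostheses in saline, using optical coherence tomography or water-immersion fluorescence confocal microscopy, then remeasure the same sites after ethanol to determine the shrinkage.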